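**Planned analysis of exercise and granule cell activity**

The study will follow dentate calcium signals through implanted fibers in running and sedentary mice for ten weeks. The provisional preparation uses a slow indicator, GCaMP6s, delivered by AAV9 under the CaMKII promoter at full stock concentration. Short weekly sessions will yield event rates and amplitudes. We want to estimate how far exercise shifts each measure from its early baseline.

Full-dose AAV9-CaMKII-GCaMP6s in the dentate causes generalized seizures and some deaths, so the recordings cannot be assumed to represent normal activity. Seizures peak at weeks 6–8 in unimplanted mice and can arrive at weeks 2–4 with a fiber. Both baseline and follow-up are at risk, and deleting large transients would not undo an animal's seizure history.

We will therefore use GCaMP6f. Should a slow indicator be necessary, we will inject 200 nL of the GCaMP6s virus diluted 1:50, nominally 2 × 10^11 vg/mL. Both options nearly eliminate seizures without optical implants, and we will verify the benefit and signal quality with our fibers in place.

The first implanted mice will undergo 24–48 hours of video, EEG and EMG weekly, from week 2 through at least week 10. We will compute 19–23 Hz EEG power in 5-second windows at 2-second steps and visually review excursions above 2–3 standard deviations. Mice with confirmed seizures will be analyzed separately.

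We will estimate the exercise effect from unaffected running and sedentary mice matched for time since injection.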